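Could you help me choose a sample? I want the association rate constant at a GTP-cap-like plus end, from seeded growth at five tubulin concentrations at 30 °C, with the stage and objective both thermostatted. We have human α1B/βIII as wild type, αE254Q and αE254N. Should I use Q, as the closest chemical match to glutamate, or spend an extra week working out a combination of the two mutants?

Temperature drift is what people usually fear in these measurements, and your setup covers it. Think instead about each incoming subunit docking onto others that all bear the same substitution. Chemical similarity describes one residue, whereas growth depends on many coupled contacts, and a trivial difference can be reinforced across them.

Such reinforcement is probably why pure Q adds subunits about 1.6 times faster than wild type. You could get an excellent straight-line fit and still overstate the rate constant by about 60%. Pure N happens to err the other way, growing slowly.

Growing wild-type ends already carry a GTP cap and give this constant directly, but if you need hydrolysis blocked, spend the week, because Q mimics the cap well only as a minority partner. Begin with 2 µM Q plus 8 µM N in 1 mM GTP, and explore 5–30% Q for straight growth at wild-type speed. Hold that ratio while varying the concentration C, and fit v = (8 nm/13)(kon·C − koff). Expect kon near 4 per µM per second. Since you tuned on speed, that agreement is partly built in, so validate the mixture on nucleation rate, persistence length and protofilament number as well.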